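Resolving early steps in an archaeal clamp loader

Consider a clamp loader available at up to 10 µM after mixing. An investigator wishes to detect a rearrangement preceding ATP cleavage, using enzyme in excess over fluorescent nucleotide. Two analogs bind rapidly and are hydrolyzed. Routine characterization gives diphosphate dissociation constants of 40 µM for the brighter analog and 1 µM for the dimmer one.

The decisive detail is that 40 µM exceeds the attainable enzyme concentration. Product retention, approximately [E]/([E] + Kd), is only 20% for the brighter analog, against 91% for the dimmer. Escaping product loses its enhanced emission, and this decline can offset the small rise from a rearrangement. The dimmer analog is therefore preferable. A rearrangement that limits cleavage will also share its rate, so their sequence requires a separate test. Use ATPγS with the same fluorophore and verify negligible hydrolysis. Persistence of the slow phase supports placing the rearrangement first.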